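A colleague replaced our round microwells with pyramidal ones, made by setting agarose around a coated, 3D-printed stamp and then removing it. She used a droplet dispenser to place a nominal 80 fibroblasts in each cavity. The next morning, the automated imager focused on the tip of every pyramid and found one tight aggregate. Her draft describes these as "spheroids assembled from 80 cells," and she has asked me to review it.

The draft supports "80 cells nominally seeded per well," but the number assembled is still unknown. Removing any solid stamp can damage agarose, and a coating is no guarantee against this. Cells catch in the damaged faces without adhering, and most can remain there for days. The others still form a tight aggregate, which is all an imager focused on the tip will see.

The essential addition is a look at the sloping faces. I recommend this procedure:

1. Keep the suspension stirred and count about ten test droplets to establish actual delivery, D.
2. Fix a starting time. In several spare wells from every casting, acquire images of fluorescently labeled cells from the rim down to the tip, and count those outside the aggregate, W.
3. Calculate the starting number, D − W, and the collected fraction, (D − W)/D.
4. Compare the answer with nuclear counts from a few aggregates that have had little time to divide.
5. List seeded and measured numbers separately, with the standard deviation, number of wells and time.

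Molded walls can retain as much as half the cells, but that estimate is preliminary and may not fit printed pyramids. If her walls are clear and essentially every cell has joined, D will do.

If losses are large or erratic and the pyramid shape is dispensable, she could form wells without contact. Put 100 µL of 1.5% agarose at 40 °C in each well of a 96-well plate. Center a flat-tipped needle of 260 µm bore 3 mm above it, and blow filtered 25 °C air at about 10 L/min for 30 seconds. Adjust height and flow together, since too gentle a jet leaves no proper cavity and too forceful a jet makes the liquid oscillate. Finally, confirm by imaging that cells reach the bottom within minutes.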